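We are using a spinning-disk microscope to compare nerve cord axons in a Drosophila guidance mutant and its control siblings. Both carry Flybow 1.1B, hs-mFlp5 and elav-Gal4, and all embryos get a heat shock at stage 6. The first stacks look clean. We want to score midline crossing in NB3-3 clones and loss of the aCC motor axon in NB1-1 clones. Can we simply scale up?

Change the timing first. Recombination appears to follow delamination, often after one division, so stage 6 shocks will seldom mark the late-forming NB3-3. They will also leave first-born aCC out of NB1-1 clones in either genotype, which could be mistaken for axon loss.

Split one-hour collections at 25°C into two cohorts, each containing both genotypes. Shock the NB1-1 cohort at stages 5–8 and the NB3-3 cohort at stage 11, starting with 28 minutes at 37°C on sealed plates. Hold the former at 14.5°C for 16–18 hours and at 25°C for 5.5 hours. Give the latter 20 hours and 2 hours at those temperatures. Image live at stages 16–17.

Identify clones by position and remaining axons, and compare genotypes only within a cohort. To score aCC, label single neuroectodermal cells with DiI instead.

Since the switch timing is inferred, check NB3-3 recovery in controls before scaling up, and move the shock nearer its delamination if the yield is poor.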